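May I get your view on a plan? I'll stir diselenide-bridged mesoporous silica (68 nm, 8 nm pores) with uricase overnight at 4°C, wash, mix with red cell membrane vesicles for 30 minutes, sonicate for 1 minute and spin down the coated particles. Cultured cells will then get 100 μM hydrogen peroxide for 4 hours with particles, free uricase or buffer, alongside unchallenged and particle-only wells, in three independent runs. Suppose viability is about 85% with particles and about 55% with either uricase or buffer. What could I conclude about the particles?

Let's start with what we are borrowing. Membrane coating was developed on solid polymer particles, where the core mainly needs to hold together. Ours must also react with something outside, so could the coat keep peroxide out? It would have to block entry for hours, whereas peroxide should cross a bilayer into a particle this small in seconds or less. The protection we see also argues against serious masking.

Next, we should ask whether the coat is inert. Red cell membranes can retain catalase and peroxiredoxin, so they might remove some peroxide themselves. Washing removes most of these, while the core offers many oxidisable bridges. At an illustrative 50 μg/mL and 5% selenium, we have roughly 30 μM selenium, with each atom able to consume more than one peroxide. That is enough to matter against 100 μM. Uricase itself does not remove peroxide, which fits its matching the buffer result.

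Provided the particle-only wells read like unchallenged cells, we can conclude that the particles protect against this challenge, raising viability from about 55% to 85%, while free uricase does not. Diselenide scavenging is the likeliest explanation. To assign it specifically to selenium, we would compare similarly coated, selenium-free particles and measure the remaining peroxide.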